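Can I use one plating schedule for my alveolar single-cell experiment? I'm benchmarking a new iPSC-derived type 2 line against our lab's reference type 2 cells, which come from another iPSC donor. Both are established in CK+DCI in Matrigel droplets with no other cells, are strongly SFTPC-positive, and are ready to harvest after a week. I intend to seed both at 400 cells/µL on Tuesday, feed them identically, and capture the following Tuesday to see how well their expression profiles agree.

Your reference cells are also iPSC-derived and feeder-free, so yes, identical handling is right. Matching becomes a problem when the reference is primary organoids that need MRC5 fibroblasts. Sharing those feeders lowers SFTPC in the iPSC-derived cells and makes some KRT17-positive, and the slower primary cultures need a head start. Neither of your lines needs fibroblasts, and they grow at the same pace. Seed them together, feed every other day, and capture live cells on day seven without gating on SFTPC. Then correlate the samples across about 3,000 variable genes.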